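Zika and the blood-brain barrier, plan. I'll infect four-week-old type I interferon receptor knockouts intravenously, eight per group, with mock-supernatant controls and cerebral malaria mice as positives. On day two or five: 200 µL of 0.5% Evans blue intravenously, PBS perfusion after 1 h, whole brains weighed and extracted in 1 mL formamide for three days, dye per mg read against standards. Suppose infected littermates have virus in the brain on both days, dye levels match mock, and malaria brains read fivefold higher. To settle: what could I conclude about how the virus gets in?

Evans blue binds albumin, so the readout is albumin leakage during one hour, averaged over the whole brain. The fivefold malaria signal shows that the assay detects extensive damage.

Could a small leak hide in that average? Roughly, if 1% of the brain held five times its normal dye, the total would rise by only 4%. Even 5% of the brain leaking that badly would add just 20%. Variation in injection and perfusion could easily be 20% or more, so eight mice per group would miss the first and probably the second. This matters because a few leaky vessels could admit enough virus to seed the brain, and replication would do the rest. A brief opening before day two, or between sampling days, would also be missed.

Several routes therefore predict the same result: infection of endothelium with release on the brain side, transcytosis, carriage in leukocytes, entry through the choroid plexus, and focal or transient junctional leakage. Virus in a brain homogenate could also be in vessel walls or residual blood.

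To separate these, I need sections from perfused mice, including times before day two, stained for viral antigen alongside endothelial and neural markers. Fibrinogen or IgG staining and a small fixable tracer would show whether the earliest infected foci sit beside leaky vessels. I should inspect the choroid plexus and circumventricular organs separately. Early parenchymal infection around tracer-tight vessels would favour entry without junctional breakdown, though it would not identify the mechanism.

From the planned experiment, I could conclude that Zika is present in the brain without detectable widespread albumin leakage on days two and five. Gross, sustained barrier breakdown appears unnecessary, but I could not say that the virus crosses an intact barrier, or which route it takes.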